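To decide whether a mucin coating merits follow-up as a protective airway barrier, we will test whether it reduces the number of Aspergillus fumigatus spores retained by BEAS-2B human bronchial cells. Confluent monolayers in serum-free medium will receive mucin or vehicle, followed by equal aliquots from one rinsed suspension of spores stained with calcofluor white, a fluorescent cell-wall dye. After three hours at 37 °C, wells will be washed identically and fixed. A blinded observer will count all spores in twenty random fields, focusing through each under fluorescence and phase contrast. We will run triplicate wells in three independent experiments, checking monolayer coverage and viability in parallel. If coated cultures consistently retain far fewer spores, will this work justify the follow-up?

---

Calcofluor white binds chitin and related wall polysaccharides, so it could change the spore surface or slow germination as well as making spores visible. Both groups receive the same stained suspension, however, and rinsing leaves little free dye to act on the cells or the coating. Staining might shift overall attachment, but it is unlikely to create a large mucin effect where none would otherwise exist.

Mucin could add background fluorescence, obscure faint spores or hold them above the plane of the cells. Any of these might lower an automated count taken at a single focus. Here the observer focuses through each field using phase contrast as well as fluorescence, and the refractile spores, two to three micrometres across, should remain visible even when dim. Internalised spores were stained beforehand and also count towards the total. Three hours is too short for appreciable hyphal growth, so each spore remains one countable object.

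The coating might also stress cells in serum-free medium or loosen the monolayer. Cells lost during washing would take their spores with them and imitate protection. The parallel coverage and viability checks would expose damage on the scale needed to explain a large reduction, and the vehicle wells experience the same medium.

Washing may remove some mucin together with the spores trapped in it. That would lower the count without showing that mucin blocks particular attachment sites, but the question concerns how many spores are retained. Trapping followed by removal is how airway mucus normally protects the epithelium, so this would be a relevant result. Identical washes, random fields and blinded counting across three independent experiments make a consistent handling bias unlikely.

None of these possibilities undermines the modest decision being made. A large, consistent reduction on intact, viable monolayers would very probably reflect a real effect of the coating and would justify the follow-up, so the experiment can proceed as described.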